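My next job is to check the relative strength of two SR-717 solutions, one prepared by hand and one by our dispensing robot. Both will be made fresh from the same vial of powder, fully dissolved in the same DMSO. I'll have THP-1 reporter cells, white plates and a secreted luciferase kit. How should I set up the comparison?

I'd ordinarily divide EC50s from one endpoint, which means judging two samples under one setting. That can be biased when it suits them unequally, as when selecting only high-activity moments makes recorded neurons outscore simple simulated ones. With STING agonists, a slower compound gains on a faster one as the reporter accumulates, so their ratio changes with the hour.

But that takes two kinds of behaviour, and both my tubes hold the same molecule. Wells with equal actual concentrations will follow the same time course, so any drift in EC50 cancels in the ratio.

I'll run full curves side by side with matched DMSO, read once at 24 hours, and report the EC50 ratio from three independent preparations.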